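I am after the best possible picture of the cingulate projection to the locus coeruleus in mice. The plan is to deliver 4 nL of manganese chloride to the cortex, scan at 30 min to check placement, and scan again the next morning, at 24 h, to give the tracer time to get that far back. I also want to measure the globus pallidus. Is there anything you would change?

Add a scan at 6 h. Moving at around 5 mm/h, manganese can reach the mouse brainstem within two hours. By morning your small cortical supply will be nearly gone, and the locus coeruleus will probably have faded despite its distance. Keep 24 h for the closer pallidum, which tends to go on brightening, perhaps through a striatal relay. Evidence for this timing is limited, so compute 100 × (S(t)/S(30 min) − 1) from normalized regional intensity S at both times, and check that the injection site has dimmed.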